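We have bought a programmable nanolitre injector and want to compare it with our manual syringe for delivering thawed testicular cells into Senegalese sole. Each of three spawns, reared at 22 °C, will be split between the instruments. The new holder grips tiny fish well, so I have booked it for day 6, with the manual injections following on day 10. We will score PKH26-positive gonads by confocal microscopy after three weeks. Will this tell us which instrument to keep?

You could wrongly condemn the new injector, because your schedule gives it less receptive fish. Sole incorporate germ cells best when metamorphosis is just starting. Roughly a quarter become positive then, while younger or older recipients manage less than half that rate.

Run both instruments in the same session, around day 10 at 22 °C. Confirm that larvae are near 5.2 mm and entering metamorphosis, exclude settled ones, and assign them randomly within each spawn. The optimum is only loosely mapped, so test neighbouring days separately if you want to refine it.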